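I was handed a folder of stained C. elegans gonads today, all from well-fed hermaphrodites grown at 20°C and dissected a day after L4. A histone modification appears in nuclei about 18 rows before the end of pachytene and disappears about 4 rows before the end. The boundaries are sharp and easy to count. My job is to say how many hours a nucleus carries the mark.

My first impulse is to count 14 rows and write 14 hours. But one row per hour comes from nucleotide labeling, which averages travel from meiotic entry onward, and nuclei slow as they go. They leave the transition zone at about 1.2 rows per hour, drop to 0.79 with 20 rows of pachytene left, and manage only 0.57 over the last 12.

My mark lies entirely in the slow stretch, so I need to split its path at row 12. Rows 18 to 12 take 6 ÷ 0.79, or 7.6 hours. Rows 12 to 4 take 8 ÷ 0.57, or 14 hours. That makes roughly 22 hours, half again my first guess.

How firm is that? The rates rest on few animals of one background, and the last few rows are extrapolated. I should photoconvert a three-row band of H2B::Dendra2 nuclei in each region, image about 10 hours later, and divide the center's displacement by the time. I'll want at least five gonads per region, plus replicates. Until then, I'll report 22 hours, give or take a few.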